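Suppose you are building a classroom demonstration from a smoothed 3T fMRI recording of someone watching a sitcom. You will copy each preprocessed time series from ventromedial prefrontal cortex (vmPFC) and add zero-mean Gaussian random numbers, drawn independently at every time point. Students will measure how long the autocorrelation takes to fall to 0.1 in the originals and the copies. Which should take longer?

Write each copy as y = x + e, with original variance S and added variance N. Independent draws contribute no covariance between time points, so at nonzero lags:

ρy(t) = ρx(t) · S/(S + N).

The lowered curve reaches 0.1 sooner.

Across real vmPFC voxels in such recordings, lower temporal signal-to-noise ratio tends to accompany longer decay, although labs' results differ and each dataset needs checking. Here, however, the added noise is white by construction and the underlying signal is unchanged. Apply no adjustment, and tell students to expect shorter decay in the copies.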